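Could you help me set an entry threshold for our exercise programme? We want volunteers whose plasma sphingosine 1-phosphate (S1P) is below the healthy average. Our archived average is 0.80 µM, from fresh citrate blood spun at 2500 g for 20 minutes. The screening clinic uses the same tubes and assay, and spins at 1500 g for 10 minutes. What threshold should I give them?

Most people would raise the threshold, expecting extra platelet S1P after the gentler spin. However, moderate spins can remove most platelets, while long, hard ones can raise S1P slightly, possibly from compressed erythrocytes.

Count the clinic's residual platelets first, because clearance varies between laboratories. If many remain, re-spin the separated plasma. Only with removal confirmed should you expect a threshold somewhat below 0.80 µM. Findings across laboratories are mixed, so split fresh donor samples between both protocols and set the threshold at 0.80 × exp(mean(ln(clinic/archive))).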